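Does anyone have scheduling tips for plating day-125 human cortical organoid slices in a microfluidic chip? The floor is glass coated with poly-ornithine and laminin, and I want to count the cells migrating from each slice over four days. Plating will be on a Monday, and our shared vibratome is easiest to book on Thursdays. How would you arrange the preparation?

Most people would cut on Thursday and leave the slices in medium over the weekend, or cut weeks earlier to head off necrosis. However, even a few days afloat leaves slices unable to attach to coated glass, while fresh ones stick and sprout. Keep your organoids whole until Monday, then make 200–250 µm slices and plate after 1–3 hours of incubator recovery. Accept some dead tissue in the centre. It usually falls out of cortical slices, and the living ring attaches and grows. Swap your booking for Monday morning.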